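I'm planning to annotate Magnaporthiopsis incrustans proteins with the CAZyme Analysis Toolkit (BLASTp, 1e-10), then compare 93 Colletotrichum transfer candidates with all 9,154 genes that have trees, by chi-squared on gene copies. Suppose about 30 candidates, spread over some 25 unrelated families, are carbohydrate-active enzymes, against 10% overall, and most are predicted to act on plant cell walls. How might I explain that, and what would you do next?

A gene reaches the final count by yielding a tree, being called a transfer candidate, receiving an annotation and being tallied. Genes without trees drop out of both sets, so the background is appropriate. The result is about 32% against 10%, or 30 enzymes where roughly nine were expected.

At the candidate step, ancestral genes retained by two plant-associated lineages and lost in their relatives can resemble transfers. Cell wall enzymes are prone to such turnover, so some candidates may have this history. About half of the 30 would have to be selectively removed to bring the enrichment near the margin of significance. The counts give no sign of that, although only the individual trees can establish transfer.

At annotation, BLASTp can assign an enzyme label through a shared accessory domain. The same threshold applies to both sets, however, and a threefold differential error is unlikely. This matters more for the predicted substrates, since one family can act on several.

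At the tally, duplication after transfer could turn a few events into many copies. That would require the enzymes to cluster in a few families, whereas these span about 25 unrelated ones. Counting each family once, while leaving the other candidates uncollapsed, gives about 25 of 88, or 28%. The background would need the same treatment for a formal test, but duplication cannot plausibly explain the excess.

The enrichment is therefore best read as real. The likeliest explanation is that fungi sharing plant tissue have opportunities to exchange genes and preferentially keep wall-degrading enzymes, which work with few partners and immediately aid penetration or feeding. The next steps are to inspect those trees for direction and for transfer versus loss, confirm catalytic domains and secretion signals, and measure expression during plant colonization. The strongest candidates can then be assayed on their predicted substrates.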